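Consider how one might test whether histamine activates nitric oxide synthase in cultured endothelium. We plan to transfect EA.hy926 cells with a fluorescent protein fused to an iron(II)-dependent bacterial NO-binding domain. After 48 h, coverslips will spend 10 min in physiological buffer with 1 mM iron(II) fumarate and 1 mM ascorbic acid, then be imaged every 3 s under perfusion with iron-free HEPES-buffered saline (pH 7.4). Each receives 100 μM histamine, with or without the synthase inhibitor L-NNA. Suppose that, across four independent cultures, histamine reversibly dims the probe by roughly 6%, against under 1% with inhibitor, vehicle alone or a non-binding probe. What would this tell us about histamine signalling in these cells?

If I imagine this conclusion turning out wrong despite clean controls, I look first at iron loading, because every coverslip shares it. Iron(II) and ascorbate in aerated buffer can generate peroxide and radicals, so could I be recording injured cells? The exposure is only ten minutes, it supplies the metal the probe needs, and perfusion then removes the excess. To fake this result, injury would have to cause dimming that follows histamine, reverses, and requires both synthase activity and an intact NO-binding site. Dying cells would more likely drift or stop responding. Mild stress might alter the amplitude, but is very unlikely to create that pattern.

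I also wonder whether histamine dims the fluorophore by changing pH or cell shape. That would affect the non-binding probe too, and should persist with L-NNA, so it accounts for less than one of the six percentage points.

I would therefore conclude that histamine activates nitric oxide synthase in these cells and reversibly raises intracellular NO. The likely route is through H1 receptors, calcium-calmodulin and endothelial NOS, although this experiment does not identify the receptor or isoform, and converting 6% into an NO concentration would require calibration.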